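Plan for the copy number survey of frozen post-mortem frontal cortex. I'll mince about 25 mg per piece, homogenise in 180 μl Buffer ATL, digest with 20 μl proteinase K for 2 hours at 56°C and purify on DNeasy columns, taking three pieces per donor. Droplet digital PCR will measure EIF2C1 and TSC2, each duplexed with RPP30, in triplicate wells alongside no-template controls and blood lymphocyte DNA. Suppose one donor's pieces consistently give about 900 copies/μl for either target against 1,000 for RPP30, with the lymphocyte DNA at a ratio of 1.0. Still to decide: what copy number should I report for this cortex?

EIF2C1 and TSC2 lie on different chromosomes, 1 and 16, yet both fall by the same 10%. The arithmetic gives 1.8 copies, but real losses would require each locus to be deleted on one homologue in about 20% of cells. Unequal recovery relative to RPP30 is a simpler explanation.

That is plausible here. Roughly 25 mg is the column's tissue limit, brain is lipid-rich, and two hours may leave chromatin incompletely digested. Regions differing in GC content or protein packing can then be recovered unequally, and only a 10% bias is needed. All three pieces would share it, while easily lysed lymphocytes do not control for it.

I should not report 1.8 as a mosaic loss. I'll record a ratio of 0.9, with copy number unconfirmed and probably two. Next, I'll re-extract about 5 mg with overnight digestion, compare a salting-out preparation, and add a second reference locus. A return to 1.0 would identify extraction bias. A shift against RPP30 alone would implicate the reference.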